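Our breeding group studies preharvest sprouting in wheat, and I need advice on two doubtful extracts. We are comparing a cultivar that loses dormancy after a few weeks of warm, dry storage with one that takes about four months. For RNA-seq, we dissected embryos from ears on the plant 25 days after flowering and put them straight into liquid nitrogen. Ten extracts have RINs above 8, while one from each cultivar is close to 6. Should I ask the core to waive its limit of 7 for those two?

Replace those two extracts and leave the limit where it is.

A waiver makes sense when the sampled seeds have actually undergone months of warm, dry afterripening. Such seeds may germinate perfectly yet score roughly two units below dormant controls, even after imbibition, so rejecting them would mean rejecting the treatment itself. Your embryos came directly from developing grain. The cultivars' storage requirements describe what would have happened later, and these tissues were neither stored nor set to germinate. Having one poor extract in each otherwise good group also suggests a handling fault.

Start by inspecting the two traces and rerunning an aliquot of each to exclude a measurement error. If degradation is confirmed, check whether the samples shared a slow dissection, a thaw or a reagent batch. Extract again from reserve tissue with fresh RNase-free reagents, keeping the material frozen during grinding. Include tissue from a replicate that passed as a control.

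Once the replacements meet the limit, randomize all twelve across library preparation and carry out your normal cultivar comparison.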